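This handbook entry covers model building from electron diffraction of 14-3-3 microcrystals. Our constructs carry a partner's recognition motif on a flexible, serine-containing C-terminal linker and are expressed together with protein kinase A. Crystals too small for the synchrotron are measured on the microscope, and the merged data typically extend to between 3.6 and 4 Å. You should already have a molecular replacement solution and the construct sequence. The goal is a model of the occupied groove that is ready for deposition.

1. List all tail serines and threonines with arginines two or three positions away on either side. The kinase can apparently modify a linker serine preceding the arginines, which may bind backwards, so a copied complex can have the wrong register and direction.

2. Calculate maps without peptide to avoid bias. An isolated peak may be sulfate.

3. Measure alpha-carbon distances from the bound residue to every nearby conserved C-terminal tryptophan, including symmetry mates, because tails often bind neighbors. Exclude candidates n residues later if the distance exceeds about 3.5 × n Å.

4. Trace the connection and count its residues. This matters most, because short distances also permit loops, whereas a continuous path too short for the intended site indicates the linker.

5. Refine feasible candidates identically in both directions, groove by groove, since occupants can differ. If they tie, deposit only backbone and phosphate and report the ambiguity.

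6. Locate phosphates by mass spectrometry, which shows modification but cannot show binding. Since reversal is poorly documented, see whether replacing linker serines changes the density. Keep serine and threonine out of new linkers.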